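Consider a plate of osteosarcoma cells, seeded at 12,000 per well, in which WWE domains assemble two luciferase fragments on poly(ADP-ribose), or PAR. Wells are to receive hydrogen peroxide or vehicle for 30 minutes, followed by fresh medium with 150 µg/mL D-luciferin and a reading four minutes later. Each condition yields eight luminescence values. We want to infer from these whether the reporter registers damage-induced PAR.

First keep the peroxide low, around 25–50 µM. A simple model shows why.

Write the light at dose d as L(d) = C(d) × A(d), where C is the amount of assembled luciferase and A is its light output per unit. Dividing the treated mean by the vehicle mean gives:

F(d) = [C(d)/C(0)] × [A(d)/A(0)].

PAR raises the first factor, so F tracks PAR only while the second stays near one. Beyond about 50 µM, suppression takes over. At immunoblot doses of hundreds of micromolar, F can therefore reach one or less despite abundant PAR.

One measurement cannot separate two factors. A matched R163A WWE mutant cannot assemble on PAR, so its background assembly should stay roughly constant, leaving:

F_mutant(d) ≈ A(d)/A(0).

Thus F above one with a mutant near one indicates PAR, and both below one indicates interference.

The mechanism of suppression is unsettled, and its threshold need not transfer between cultures. Measure both ratios at successive doublings from about 3 to 200 µM, and work where F is increasing and the mutant is level.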